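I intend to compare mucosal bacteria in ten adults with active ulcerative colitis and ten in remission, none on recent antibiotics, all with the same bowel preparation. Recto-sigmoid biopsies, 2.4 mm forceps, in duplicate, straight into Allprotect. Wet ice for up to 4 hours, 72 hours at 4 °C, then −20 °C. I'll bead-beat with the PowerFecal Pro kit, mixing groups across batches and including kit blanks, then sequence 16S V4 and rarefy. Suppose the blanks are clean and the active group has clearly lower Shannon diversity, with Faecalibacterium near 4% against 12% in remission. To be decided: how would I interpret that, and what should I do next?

Let's follow a bacterium's DNA from the mucosa to our table. Bowel preparation removes much of the loose luminal material in both groups, so the forceps collect mainly what remains attached. That goes straight into Allprotect. Could bacteria grow, or their DNA decay, before freezing? A biopsy this small is penetrated quickly, and preservative plus cold suppresses both growth and nucleases. Faecalibacterium may die, but we count its DNA regardless. To create our result, storage would have to cut its share by two thirds selectively in active disease, despite identical handling. That is very unlikely.

Next we bead-beat and extract. Some tough cells escape lysis and some DNA stays on the column, but those losses apply to both groups, which are mixed across batches. Most recovered DNA is human, and V4 primers can amplify some host sequence, potentially more in inflamed tissue. We should remove host and mitochondrial reads before rarefying, as usual. With adequate bacterial depth remaining and clean blanks, unwanted DNA is a poor explanation for a threefold difference.

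Finally, we turn reads into proportions, leaving the total bacterial load behind. Faecalibacterium could go from 12% to 4% without declining if the total tripled. That limits claims about absolute numbers, but the community would still differ in composition.

We should read this as a real association of active colitis with lower mucosal diversity and lower relative Faecalibacterium abundance. It fits an inflamed, more oxygenated surface disfavouring this butyrate-producing anaerobe, although it cannot tell us which change came first. The storage protocol can stay. Next we should measure Faecalibacterium and total 16S by qPCR in the existing extracts, relate them to inflammation scores and treatment, and then follow patients through flare and remission to see whether the decline precedes relapse.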